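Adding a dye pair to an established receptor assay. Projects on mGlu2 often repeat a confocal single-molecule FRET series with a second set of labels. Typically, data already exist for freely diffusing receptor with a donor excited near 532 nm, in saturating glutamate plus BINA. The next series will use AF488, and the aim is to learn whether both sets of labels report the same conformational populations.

The usual approach is to copy every concentration, which overlooks how the ligand responds to the new laser. BINA at 10 µM suits green excitation but produces enough background at 488 nm to obscure bursts.

1. Use 1 µM BINA with 10 mM glutamate and 30 to 100 pM receptor. This matters most, because it preserves full reorientation while keeping visible the bursts that no correction could rescue. A tenfold weaker stock holds the solvent constant.
2. Run protein-free blanks with and without modulator at measurement power. The dose is a working value from qualitative experience on one microscope, so verify that background lies well beneath 1/(maximum interphoton time).
3. Test both doses on a green-excited reorientation sensor, and repeat after changing detergent, agonist or variant. Matching active fractions indicate saturation. Domain closure is uninformative because glutamate already drives most of it.
4. Remove background rate × duration from each burst, by channel and condition, since stray donor counts depress FRET.
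5. Compare state populations and list each dose, because raw efficiencies depend on the dyes.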